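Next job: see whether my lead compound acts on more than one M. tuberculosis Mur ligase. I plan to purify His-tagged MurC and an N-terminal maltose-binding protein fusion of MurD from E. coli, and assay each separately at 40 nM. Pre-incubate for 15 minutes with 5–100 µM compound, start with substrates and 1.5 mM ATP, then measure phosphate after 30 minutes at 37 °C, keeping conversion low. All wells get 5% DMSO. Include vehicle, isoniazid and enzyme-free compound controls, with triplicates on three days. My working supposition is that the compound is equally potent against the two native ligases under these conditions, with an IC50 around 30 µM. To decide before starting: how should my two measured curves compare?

MurC adds L-alanine to UDP-MurNAc, and MurD adds D-glutamate to the product. Each ligation consumes one ATP and releases one phosphate, so at low conversion the blank-corrected phosphate signal measures rate. Normalising each enzyme to its own vehicle control removes differences in specific activity. At 40 nM, enzyme is over a hundredfold below even the lowest compound concentration, so binding will not deplete the inhibitor.

The one asymmetry is the roughly 42 kDa maltose-binding protein on MurD. Could it shift the IC50? It would have to block the inhibitor's site, alter the domain closure needed for catalysis, or soak up the compound. It is a separately folded domain tethered at the N-terminus, while the active site lies in the cleft between the ligase's domains. A fusion that turns over is already admitting ATP and a bulky UDP-linked substrate and closing around them, so selective exclusion of a small inhibitor is unlikely. Nor can 40 nM of tag sequester a meaningful share of 30 µM compound. I can use the fusion as it is.

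The two normalised curves should therefore overlap within experimental error, each crossing 50% near 30 µM. Assuming a Hill slope of one, I expect roughly 14% inhibition at 5 µM, 25% at 10 µM, 50% at 30 µM, 63% at 50 µM and 77% at 100 µM. Neither will reach its plateau, so I will constrain the fits using the vehicle and enzyme-free values and compare log IC50s across the three days. A split such as 25 versus 35 µM would be ordinary assay scatter.

Isoniazid should leave both enzymes at vehicle activity, and the enzyme-free wells will correct for compound colour and background phosphate. Matching curves will support the conclusion that the lead inhibits both MurC and MurD with similar, modest potency under these conditions.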